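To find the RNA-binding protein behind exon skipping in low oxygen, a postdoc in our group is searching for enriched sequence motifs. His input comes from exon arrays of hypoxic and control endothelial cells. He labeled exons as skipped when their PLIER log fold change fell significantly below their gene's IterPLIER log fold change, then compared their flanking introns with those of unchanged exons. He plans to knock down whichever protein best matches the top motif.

The motif search may simply describe hypoxia-induced genes. IterPLIER overstates gene changes relative to PLIER exon changes, so ordinary exons in induced genes land in the skipped set, while those in repressed genes appear included. Any sequence feature of induced genes could then nominate the wrong protein. He should summarize exons and genes alike with RMA, recalculate exon minus gene log2 change, and verify that this index shows almost no correlation with gene change. Only then should he rebuild the exon sets, confirm several events by RT-PCR and repeat the search.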